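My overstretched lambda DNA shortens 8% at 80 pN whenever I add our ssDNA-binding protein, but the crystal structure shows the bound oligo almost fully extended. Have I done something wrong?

Probably not. The likeliest explanation is the second strand, which usually stays attached after overstretching, largely peeled and slack. If your protein couples the strands, they share the load and each stretches less. Bare ssDNA is about 0.60 nm per base at 80 pN and 0.55 nm at 40 pN, so this alone gives 8% without any bending. The match isn't proof, and it assumes one strand initially bears the load, so test a true single strand before quoting a length change per protein.

Also divide the distance between the first and last bound phosphates in your structure by the number of steps between them. A spacing of 0.5 to 0.55 nm still looks extended and could give real shortening.

Other things to consider:

- The protein may pack differently on long DNA. A short oligo misses bends and contacts between neighbours. Record bare and coated ssDNA curves from about 5 to 80 pN, looking for hysteresis or rips that suggest wrapping or oligomerisation.
- The tether may be only partly single-stranded. Overstretching gives a mixture of peeled strands, bubbles and base-paired S-DNA, depending on salt and nicks, so your 8% may average over coated and bare regions. Variation between tethers is the giveaway, and fully single-stranded DNA is the fix.
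- The solution change may shift your baseline. Salt or glycerol from the stock can alter the extension or force reading, so run a blank with matched storage buffer.

For the next run, I would use lambda biotinylated at both ends of the same strand. Hold it just beyond the plateau in 10 mM Tris under gentle flow until the other strand leaves, and confirm that the 65 pN plateau has gone. If the strand won't leave, a brief rinse in about 20 mM NaOH helps. Take a bare curve in the same binding buffer as before, then add saturating protein at 80 pN and repeat on five to ten molecules. If most of the shortening disappears, and more protein doesn't restore it, it depended on the second strand.

Don't be alarmed if the protein lengthens the DNA at low force. That is expected when it removes hairpins and stiffens the strand.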